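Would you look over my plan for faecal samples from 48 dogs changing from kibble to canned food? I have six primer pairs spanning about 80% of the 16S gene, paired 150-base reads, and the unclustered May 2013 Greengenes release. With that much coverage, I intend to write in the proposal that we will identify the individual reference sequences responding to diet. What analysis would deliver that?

Change that promise. In this database, a six-region panel with such coverage greatly shrinks the groups of indistinguishable sequences, but identifies only about 40% of entries uniquely. That is about twice what V4 achieves alone.

Your primers and reads determine your own figure, so compute it now. Resolve entries with up to three ambiguous bases into their possible sequences, exclude those with more, and remove duplicates. Amplify them in silico, tolerating two mismatches per primer at most. Keep the positions your trimmed reads cover. Then collect entries that agree in every region and count those without a partner, repeating as you add each region.

For the dogs, separate reads by primer, match them to references, and fit all six regions together. Test diet effects on the resulting groups. Attach an ambiguity to each, calculated as the exponential of Shannon entropy over its candidates.

In the proposal, state your computed unique fraction and promise to identify the groups that respond to diet, with the effective number of candidates in each.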